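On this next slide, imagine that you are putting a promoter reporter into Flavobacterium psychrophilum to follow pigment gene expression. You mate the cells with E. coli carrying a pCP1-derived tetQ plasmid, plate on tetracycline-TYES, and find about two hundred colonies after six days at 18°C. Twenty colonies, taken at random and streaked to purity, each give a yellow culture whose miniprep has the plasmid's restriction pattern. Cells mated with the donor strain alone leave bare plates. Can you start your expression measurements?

You can. There are times when a plate like this proves nothing, because tetracycline-TYES can let hundreds of ordinary recipients through by the sixth or seventh day, even with no plasmid in the donor. In that event you would replace tetQ with a gentamicin marker. But look at what you have here. Every purified pick contains the plasmid, and nothing grew when the donor lacked it. Your selection worked, and these are transconjugants. Keep the vector, freeze a few clones, and get on with measuring the reporter.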